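At a glance, I'd have said that calcium inactivates the human ion channel TRPM2 for good, since an ordinary calcium-free wash doesn't revive it. But that wash retains traces of calcium, probably enough to keep the channel trapped. A stronger calcium binder allows partial recovery.

I'd also have misjudged pyoverdine, a bacterial iron-gathering pigment that stimulates its own production. Cultures on ferric chloride make so much already that the stimulation is hidden, and it emerges when ferrous sulfate keeps the controls quiet. In each case, the supposed zero apparently isn't zero.

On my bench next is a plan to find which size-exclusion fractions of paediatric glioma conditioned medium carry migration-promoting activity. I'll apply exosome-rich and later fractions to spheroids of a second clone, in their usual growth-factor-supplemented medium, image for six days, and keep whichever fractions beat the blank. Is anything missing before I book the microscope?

My detector manufactures the very sort of material I want it to detect, and that tends to lift the blank towards the samples. The recipients secrete exosomes as the bacteria secrete pigment, while the medium, like the wash, brings a stimulus of its own. I suspect that I could throw away an active exosome fraction.

I'll build in suppression and add-back now. I can't just mop up the background as with calcium, because the cells keep replacing it, so I'll keep GW4869 present to curb secretion. I'll try 10–20 µM, accepting only a dose that spares viability and lowers release per cell. Every fraction and a liposome blank will be tested with inhibitor and with matched DMSO, with exosomes at 10 µg/mL every 48 hours. Any fraction that restores migration in inhibited spheroids stays in.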